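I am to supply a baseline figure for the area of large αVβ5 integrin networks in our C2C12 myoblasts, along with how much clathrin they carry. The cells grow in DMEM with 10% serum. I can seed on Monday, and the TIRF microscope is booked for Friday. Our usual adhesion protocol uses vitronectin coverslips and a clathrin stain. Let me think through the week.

Two choices matter most: the coating and the outline. Vitronectin gives small plaques at around four days and networks by about ten. They may come earlier, but Friday would be a gamble. Fibrillar collagen I gives networks within three days without β5 overexpression, so it is my best bet, even though those timings aren't a fair race. And since about four-fifths of network area lacks clathrin, our usual stain can't supply the outline.

1. On Monday I'll chill coverslips and reagents. On ice, I'll mix eight volumes of rat-tail collagen I with one of 10× DMEM and one of 10× reconstitution buffer, checking for a pH near 7.4. Standard starting concentrations are 3–4 mg/mL stock and a final 26 mM sodium bicarbonate and 20 mM HEPES.
2. I'll spin the mixture at 9,000 g for 3 minutes at 4 °C and spread it very thinly, because TIRF reaches only 100–200 nm.
3. After 5 minutes on ice, the coverslips get 30 minutes at 37 °C in 5% CO₂. I'll keep them wet and seed in DMEM with 10% serum.
4. My negative controls will be β5 knockdown, which makes stonin1 diffuse, and Matrigel. Matrigel suppresses these adhesions while sparing coated pits at 24 hours, so I'll confirm that it still does at three days.
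5. On Thursday, at 72 hours, I'll fix and stain for αV, stonin1, vinculin and clathrin.
6. On Friday I'll outline interconnected structures with αV and stonin1 but no vinculin, using shape to exclude plaques and retraction fibers, which also carry stonin1.
7. Only then will I open the clathrin channel. Coverage is the clathrin-positive area inside a network divided by that network's total area.

I'll book the cells onto collagen and report network area and clathrin coverage as two separate numbers.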